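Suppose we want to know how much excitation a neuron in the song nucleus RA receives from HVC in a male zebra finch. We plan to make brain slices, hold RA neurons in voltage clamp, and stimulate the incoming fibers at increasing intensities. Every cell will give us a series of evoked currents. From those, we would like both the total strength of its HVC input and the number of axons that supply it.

Your first decision comes at the slicer. The customary straight parasagittal cut may give smaller maximal currents than a cut tilted by 26°, and then both your answers would be too low. Nobody should promise you a particular gain, because the advantage hasn't been quantified. So you begin by comparing the two.

Take a few males of one age. Age matters because maximal current more than doubles from subsong to plastic song, then falls in adults. Divide each brain at the midline. Cut one hemisphere straight, and glue the other, dorsal side down, to a 26° ramp. From bird to bird, alternate which side is tilted and which is cut first.

Make 300 µm slices, and pick the one with the most RA, over 600 µm across, and the most HVC fibers. Record at −70 mV in 50 µM picrotoxin, with calcium and magnesium at 4 mM each to quiet the tissue. Stimulate about 1 mm dorsal to RA, and search for the most effective electrode pair identically in every slice. Keep only currents that climb smoothly to their peak, since that indicates direct input.

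Now you need two numbers. For the single-fiber current, find an intensity at which 25–75% of stimuli fail, and measure the successes of consistent size. For the maximal current, turn up the stimulus until a further increase of more than threefold adds nothing. Record several cells per slice, because cells differ enormously and you need many.

Divide each cell's maximum by the mean single-fiber current for that age, and you have your count. It assumes linear summation, and it is a lower bound, since axons you cannot stimulate contribute nothing.

Then set the planes side by side. Consistently larger maxima with similar single-fiber currents mean that tilting recruits more inputs, so you tilt. If tilting doesn't help, check its direction before you settle. Take whichever plane recruits more, or either if they still tie, and cut every group that way.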